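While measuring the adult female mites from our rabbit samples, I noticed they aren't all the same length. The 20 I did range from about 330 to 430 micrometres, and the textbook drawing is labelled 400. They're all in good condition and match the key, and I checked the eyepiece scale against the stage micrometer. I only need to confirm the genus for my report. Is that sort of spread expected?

Yes, that spread is entirely normal. Adult females vary with feeding, whether they are carrying an egg, and how much the coverslip flattens them. The textbook's 400 micrometres is a representative figure, and it sits comfortably within your range.

Genus is decided by features such as body shape, leg length, the stalks bearing the suckers, dorsal spines and the position of the anus, with size only as support. Your mites are in good condition and match the key, and your scale is checked, so there is no need to measure more.

Go ahead and report the genus, with wording such as: "Identified morphologically as [genus] sp. using [key]. Adult females measured approximately 330 to 430 micrometres in length (n = 20)."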